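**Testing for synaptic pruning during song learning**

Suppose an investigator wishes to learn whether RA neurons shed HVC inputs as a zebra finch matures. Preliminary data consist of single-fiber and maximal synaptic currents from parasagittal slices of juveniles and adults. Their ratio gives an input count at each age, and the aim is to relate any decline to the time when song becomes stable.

A decline indicates pruning only if the pathway survives slicing comparably at each age. An axon cut by the blade lowers the count just as one withdrawn by the bird does. Straight parasagittal sections invite this confusion, since fibers joining two equally lateral nuclei can still travel outside the section.

Prepare the tissue obliquely. Bisect the brain, fix each medial surface to a platform inclined at about 26° with the dorsal edge lowest, and take 300 µm sections. Use the one richest in RA and incoming fibers, stimulating about 1 mm dorsal to the nucleus.

This angle rests on limited observation and should be checked at each age against flat-cut opposite hemispheres. Judge by the maximal evoked current, accepted only when a threefold stronger stimulus adds nothing. A larger maximum with similar single-fiber amplitudes indicates better preservation.

Once the geometry is standardized, divide each cell's maximum by the mean single-fiber current for its age. These counts assume linear summation and remain lower bounds.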